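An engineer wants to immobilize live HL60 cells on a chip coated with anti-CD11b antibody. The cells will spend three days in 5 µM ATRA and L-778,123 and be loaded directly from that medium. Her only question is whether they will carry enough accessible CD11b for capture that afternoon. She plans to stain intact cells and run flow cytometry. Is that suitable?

Capture requires antibody to bind CD11b on the cell's exterior. Staining intact cells samples that same pool, so it measures the quantity she needs.

Continuous L-778,123 lowers surface CD11b in these cultures despite strong granulocytic transcription, which makes mRNA measurements and washout necessary when judging differentiation. Her question concerns display alone, and a low signal means fewer binding sites whatever the cause.

She should stain a live aliquot that day, subtract background, and load the chip if the signal meets its capture requirement.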